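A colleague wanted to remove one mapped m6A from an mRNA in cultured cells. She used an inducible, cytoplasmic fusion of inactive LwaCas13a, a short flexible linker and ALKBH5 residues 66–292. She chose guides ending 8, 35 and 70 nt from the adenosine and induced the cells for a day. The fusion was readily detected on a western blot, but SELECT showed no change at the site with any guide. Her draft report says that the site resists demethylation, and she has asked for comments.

Most people would first try what she did, placing guides beside the site because ALKBH5 prefers single-stranded RNA. With this fusion, however, the spacer should cover the methylated adenosine. A guide only 3 nt away can fail, so her results do not show a resistant site. Offsets that suit full-length ALKBH5 on dCas13b do not carry over. The isolated domain's weaker RNA binding may explain its short reach, although how it acts on a covered base is unknown.

I would repeat the experiment as follows.

1. Number the adenosine 0, take the 28 nt from −14 to +13, confirm that this window is unique, and use its reverse complement as the spacer.

2. Add one or two shifted windows that still contain position 0, since the best placement within the spacer is unsettled. Retain an old guide as a likely negative. The sharp boundary has been mapped at only one site, and this comparison checks it at hers.

3. Pair each new guide with the inactive H204A fusion as well, and include a non-targeting guide.

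4. Induce for about 24 hours and repeat SELECT. Calculate ΔCt as the site's Ct minus that of an unmethylated position on the same RNA, and ΔΔCt as induced minus uninduced ΔCt. Relative product is 2^(−ΔΔCt), which rises as methylation falls. Keep the best guide, expecting partial removal.

5. Assay any close neighbouring m6A separately. MeRIP pools nearby sites and can understate a single edit.

If she goes on to study YTHDF2-mediated decay, she should keep the cytoplasmic editor. A covering guide can itself obstruct the reader, so only a loss of input-normalised RIP signal beyond that with H204A should be credited to demethylation.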